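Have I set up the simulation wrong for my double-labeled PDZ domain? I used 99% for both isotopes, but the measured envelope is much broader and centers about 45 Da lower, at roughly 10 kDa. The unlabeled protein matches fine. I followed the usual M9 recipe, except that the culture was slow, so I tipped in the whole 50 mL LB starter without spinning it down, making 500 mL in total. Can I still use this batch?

Your simulation is probably fine, and the LB is almost certainly responsible. That starter brought in up to 0.75 g of unlabeled tryptone and yeast extract, whose amino acids E. coli readily incorporates. A 10 kDa protein has roughly 560 carbons and nitrogens, so 45 Da means about 91% combined enrichment. Simulating at 91% should match the center, but the real envelope may remain broader because whole unlabeled residues went in and labeling changed as the LB ran out.

The batch should be fine for HSQCs, titrations and routine backbone assignment, with somewhat lower sensitivity. I'd remake it for isotope-filtered NOESY, where the unlabeled fraction produces false intermolecular contacts. As a quantitative MS standard, it is usable only with measured envelope corrections. If you need to know where the label is missing, run a tryptic digest and inspect the peptide envelopes.

Next time, pellet the starter, resuspend it in M9 and grow a small labeled M9 preculture overnight. Use that to inoculate at an OD600 of about 0.05 to 0.1. Adapted cells lag less, and thiamine and trace metals often help, although doubling times of an hour or more are normal. If growth is still poor, grow in LB, wash the cells in M9 salts, and give them an hour in labeled medium before inducing.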